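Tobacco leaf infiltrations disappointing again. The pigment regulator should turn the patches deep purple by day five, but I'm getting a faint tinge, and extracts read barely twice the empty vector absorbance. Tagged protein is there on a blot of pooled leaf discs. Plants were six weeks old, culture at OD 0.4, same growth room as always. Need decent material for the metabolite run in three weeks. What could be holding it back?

My best bet is that too few cells are expressing strongly. A pooled blot can't distinguish that from good expression throughout, so examine a fresh section under the microscope and co-infiltrate GFP this week to check delivery.

- Scattered purple cells and patchy GFP suggest poor delivery. Use young, expanded leaves on four to five week old plants. Resuspend fresh cultures in 10 mM MES pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone for two to three hours, and compare OD 0.4 with 0.8.
- Expression that fades between days three and five suggests silencing. Add a p19 strain at OD 0.2, although it can cause necrosis in N. tabacum.
- Even GFP with uniformly faint colour suggests a missing partner or an interfering tag. If this is an anthocyanin MYB, add its bHLH partner and try it untagged.
- Even GFP with scattered purple cells could mean the regulator accumulates in only some cells, since its stability can differ from GFP's. If p19 and the partner don't help, immunostain its tag and count the fraction of positive nuclei.
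- Weak colour from a positive control, such as Rosea1 plus Delila, despite good GFP points to the plants. Increase the light, and try N. tabacum if you're using benthamiana, as it often colours better.

Compare these as patches on the same leaves, then scale up the winner next week and harvest at days five to seven. Cut out only pigmented tissue and snap freeze it with matched controls. Extract in acidified methanol, since anthocyanins lose colour near neutral pH.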